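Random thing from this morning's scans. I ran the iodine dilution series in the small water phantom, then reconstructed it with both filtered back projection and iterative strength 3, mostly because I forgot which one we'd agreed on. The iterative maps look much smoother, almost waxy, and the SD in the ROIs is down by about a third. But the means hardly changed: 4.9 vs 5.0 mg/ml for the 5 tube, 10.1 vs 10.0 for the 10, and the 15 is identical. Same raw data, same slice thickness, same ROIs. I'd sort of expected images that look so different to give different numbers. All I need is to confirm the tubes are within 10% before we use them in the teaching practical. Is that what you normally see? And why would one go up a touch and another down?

Yes, that's what you normally see, and your tubes pass. The largest error is 2%, so provided the 15 reads between 13.5 and 16.5 mg/ml, they're all ready for the practical.

Iterative reconstruction is designed to reduce noise while preserving the average signal in uniform regions. Your eye responds to the pixel-to-pixel variation, which the ROI mean has already averaged out. A one-third drop in SD is typical for strength 3, and the waxy look comes from fine grain being suppressed more than coarse grain.

The small shifts in opposite directions have two ordinary explanations:

- The algorithms treat the same noise differently, so each ROI mean moves slightly, and it can go either way.
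- The readout is rounded to 0.1 mg/ml, so 4.94 and 4.96 would display as 4.9 and 5.0 despite being almost identical.

There's no need to rescan. Either reconstruction will do, so just put one on the worksheet so that everyone's SDs are comparable. Have the students use ROIs about half to two-thirds of the tube's diameter, since the edges are where blurring can change the mean.

Keep both sets of images, too. They'd make a good demonstration that a smoother image doesn't necessarily give a more accurate measurement.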